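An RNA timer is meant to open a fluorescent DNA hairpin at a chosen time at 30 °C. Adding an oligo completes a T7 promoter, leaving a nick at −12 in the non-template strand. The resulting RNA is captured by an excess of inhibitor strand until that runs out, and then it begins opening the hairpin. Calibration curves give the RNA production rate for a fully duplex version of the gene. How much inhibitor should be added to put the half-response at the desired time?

Start by counting the RNA required. With fast one-to-one binding, reaching half-response consumes the free inhibitor concentration, I, plus half the hairpin concentration, H. Steady transcription at rate r supplies r × (t − lag) by time t. Equating supply and demand gives:

t = lag + (I + H/2)/r

I = r × (t − lag) − H/2

The dose therefore depends on r, which depends on the strand carrying the nick. A template nick at −12 leaves the rate near the intact value, but a non-template nick cuts it to roughly half. Using the duplex calibration here would make the wait after the lag about twice as long as intended.

To stay near that calibration, make the non-template strand continuous, end the template strand at −12, and let the activator complete the template side. If a slow timer is wanted, keep the present layout and provisionally halve r.

That factor is approximate and rests on few constructs. Before fixing the dose, measure the lag and rate of the actual switch at your working DNA and polymerase concentrations.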